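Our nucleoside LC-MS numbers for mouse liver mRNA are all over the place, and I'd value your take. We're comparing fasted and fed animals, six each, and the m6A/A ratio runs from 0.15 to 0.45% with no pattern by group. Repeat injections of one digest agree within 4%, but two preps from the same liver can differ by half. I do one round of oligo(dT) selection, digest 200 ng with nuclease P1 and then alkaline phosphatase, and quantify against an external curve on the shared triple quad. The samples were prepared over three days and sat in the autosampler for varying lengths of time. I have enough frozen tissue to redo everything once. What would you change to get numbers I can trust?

I'd first add a second round of oligo(dT) selection, because variable rRNA carryover is the likeliest cause. One round leaves enough to shift the ratio between preps, while your repeat injections show good short-term instrument precision. Use DNase-treated RNA with a RIN of at least 8, and check for residual rRNA on a Bioanalyzer.

Next, add isotope-labelled m6A and adenosine to every sample and standard, since an external curve cannot correct for ion suppression or drift. Check that adenosine isn't saturating the detector, and measure it in a diluted injection if necessary.

Digestion and storage come third. Deaminase contamination in some phosphatases converts adenosine to inosine and inflates the ratio, so include a deaminase inhibitor such as pentostatin. Digest everything with one master mix, freeze at −80 °C, and run in one randomised batch at 4 °C, with a pooled control every six injections.

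Before using the tissue, test your leftover digests for N6,N6-dimethyladenosine, which marks 18S rRNA, and for inosine. Whichever tracks the ratio points to the cause. Then pilot three independent preps from one liver, aiming for a CV within about 10 to 15%. If rRNA persists, add a depletion step. Powder each liver frozen and use 20 to 30 mg aliquots, which may leave you enough for another attempt.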